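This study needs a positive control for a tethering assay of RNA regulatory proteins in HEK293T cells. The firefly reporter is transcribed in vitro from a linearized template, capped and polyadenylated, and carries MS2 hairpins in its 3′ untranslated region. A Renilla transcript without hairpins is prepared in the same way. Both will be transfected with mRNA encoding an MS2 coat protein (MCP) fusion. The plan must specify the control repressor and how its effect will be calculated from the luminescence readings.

Most people would first try a well-established mRNA decay factor, such as the deadenylase CNOT7, and that is appropriate here. Matching a protein to its substrate causes trouble when the target is circular, because the missing cap and tail tempt researchers to discard CNOT7 and DCP1A, which repress circles strongly when tethered. This reporter is a capped, polyadenylated linear transcript. Ordinary reasoning excludes neither protein, and the standard choice stands.

We will use MCP-CNOT7 as the positive control and Flag-MCP as the neutral control. For each well, we will subtract background and divide firefly by Renilla. We will then divide that value by the mean Flag-MCP ratio from the same plate to obtain remaining output. Results will be summarized across independent transfections, with confidence intervals calculated on log ratios.

The control will be accepted if it lowers output reproducibly, spares a firefly reporter without hairpins and leaves raw Renilla steady. We will describe the effect as reduced protein output unless RT-qPCR also shows loss of the transcript. RNase R treatment and junction assays are unnecessary.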